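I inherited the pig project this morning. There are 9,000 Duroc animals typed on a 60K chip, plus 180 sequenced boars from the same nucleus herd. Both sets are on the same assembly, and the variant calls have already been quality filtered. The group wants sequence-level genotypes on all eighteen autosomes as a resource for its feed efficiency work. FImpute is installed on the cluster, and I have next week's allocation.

The natural first move is to feed in every passing variant and raise the memory if something dies. That could waste my week. FImpute can lose a whole chromosome to a few megabases where variants pile up and chip markers are too scarce to separate haplotypes. Sheep chromosome 10 has such a stretch, though its coordinates tell me nothing about pigs.

So I'll start with two counts per 1-Mb bin, one of variants and one of chip markers. Lacking a proven cutoff, I'll divide each by its chromosome median and note bins low in markers, especially if they are also high in variants.

These are only suspects, so they stay in for now. Should a job die, I'll cut its most lopsided block from the boar file, target file and map, renumber, and try again, recording the gap as untested.

A clean exit won't clear the remaining suspects, which may still be badly imputed. I'll rotate the boars through five held-out groups, masked to 60K, and plot agreement with their real genotypes by bin. Any correlation under about 0.7 gets a warning in the release.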